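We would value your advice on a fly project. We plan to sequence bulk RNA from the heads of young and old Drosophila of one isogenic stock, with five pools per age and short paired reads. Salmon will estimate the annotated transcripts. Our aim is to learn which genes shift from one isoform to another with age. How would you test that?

Shared reads make raw isoform counts unusually noisy. Generate 100 Gibbs resamples, divide counts by catchSalmon's transcript overdispersions, filter, normalize, and apply edgeR's glmQLFit and diffSplice. For simulated mice, this ranks best and controls the false discovery rate, though how much division contributes is unresolved. Don't hand that table to every package: division brings DEXSeq's gene-level rate under control, hardly helps DRIMSeq and degrades satuRn's rankings. Outcomes vary by lab, so check with simulated fly reads matching your design and containing known switches. Use the edgeR pipeline unless that check favors another.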